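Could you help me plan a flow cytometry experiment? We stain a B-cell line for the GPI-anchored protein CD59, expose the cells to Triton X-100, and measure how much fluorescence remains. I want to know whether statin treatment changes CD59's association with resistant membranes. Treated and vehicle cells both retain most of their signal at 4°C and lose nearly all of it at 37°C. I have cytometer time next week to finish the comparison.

Spend that session on an extraction temperature between your current two. Although you measure retained fluorescence, the chemistry is the same as in a pellet assay. Chilled detergent leaves weakly associated CD59 behind, and warm detergent removes even firmly associated CD59. Repeating those conditions could keep missing a substantial statin effect.

1. Calibrate with vehicle cells only. Try 20°C and a few temperatures on either side, and adopt the one where fluorescence has just begun to fall. The case for 20°C is limited and comes from blotting, so this calibration is essential.
2. Write down the temperature, detergent concentration and exposure time before testing the statin. Keep your working Triton concentration, since it already gives cold retention and warm release.
3. Divide each stained culture among 4°C, the calibrated temperature and 37°C, using equal cell numbers. Give every tube a detergent-free partner, and prepare unstained blanks. Avoid secondary antibody crosslinking, which can increase detergent resistance.
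4. Bring buffers to temperature in advance and extract in a regulated block. Stagger the tubes so that each is read after the same exposure, such as 10 minutes.
5. Use gates that include extracted cells, whose scatter changes. Subtract the matching blank from each median, then calculate retention as fluorescence with detergent divided by fluorescence without it.
6. Compare retention at the calibrated temperature by Welch's t-test. You need at least three independent cultures per group, and individual events do not count as replicates.

Run cytosolic GFP cells alongside to confirm lysis, as they should lose their signal at every temperature. If vehicle cells ever retain CD59 at 37°C, suspect aggregates or cytoskeletal binding and do not interpret that run.

Lower retention solely in the middle condition supports a partial loss of association. It won't identify the molecular cause or demonstrate rafts in live cells. Finish by imaging unextracted cells to confirm where CD59 sits.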